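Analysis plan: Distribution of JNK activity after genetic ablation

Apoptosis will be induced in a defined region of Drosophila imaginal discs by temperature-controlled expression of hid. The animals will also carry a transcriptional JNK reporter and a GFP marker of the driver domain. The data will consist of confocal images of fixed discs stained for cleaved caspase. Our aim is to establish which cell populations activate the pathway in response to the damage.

The primary analysis will use larvae reared at 18 °C, held at 30 °C for 6 h, and allowed 6 h at 18 °C before dissection. This schedule aims to fall after reporter accumulation and before its loss in advanced apoptosis. Sampling without recovery would understate induction, whereas an overnight pulse with recovery could falsely confine the response to survivors.

Reference samples will be discs fixed at the end of the pulse and identically shifted discs without hid. Reporter signal will be scored against caspase status and, independently, GFP status. Positive survivors within the driver domain will not count as evidence of signaling between cells, because their own Hid could explain the response.

Support for these timings is qualitative and comes from wing discs with ptc-Gal4 and puc-lacZ. Other combinations will first be sampled at 0, 6, 12 and 24 h of recovery. Active caspase with baseline reporter will prompt a longer recovery. Extensive death with labeling only in survivors will prompt a shorter pulse before dying cells are called JNK-negative.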